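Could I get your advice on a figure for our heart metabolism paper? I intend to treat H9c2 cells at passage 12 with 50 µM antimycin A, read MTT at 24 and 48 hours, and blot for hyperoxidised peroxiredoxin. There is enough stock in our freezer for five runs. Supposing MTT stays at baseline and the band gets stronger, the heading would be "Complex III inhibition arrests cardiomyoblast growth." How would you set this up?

Spend the effort on several lots before spending it on five runs. At this dose, H9c2 arrest depends on the lot of antimycin A, and repeats from your freezer stock cannot show that. The blot won't establish your heading either, because lots that allow growth raise peroxiredoxin hyperoxidation about as much as lots that stop it.

Seed 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% fetal bovine serum from a single batch. Take baseline readings after 24 hours. Then give four wells each DMSO, 10 µM rotenone as an arrest control, or 50 µM of each lot, including yours.

MTT also reflects metabolism and cell mass, so at both times add parallel wells for DAPI counts and a final 30-minute pulse of 10 µM BrdU. If lots disagree, I would first try titrating each against oxygen consumption and testing myxothiazol.

Order lots from two other suppliers now, give each lot its own bars in the figure, and hold the heading until you have compared them.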